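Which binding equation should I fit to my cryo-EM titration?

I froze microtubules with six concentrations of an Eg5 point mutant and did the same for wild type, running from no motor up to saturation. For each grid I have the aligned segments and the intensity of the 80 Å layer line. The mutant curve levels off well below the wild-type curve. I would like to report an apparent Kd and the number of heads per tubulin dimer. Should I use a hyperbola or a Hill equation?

Change the quantity on your vertical axis before fitting either. That intensity goes roughly as f² × exp(−4π²σ²/80²), where f is occupancy and σ is root-mean-square axial wobble in ångströms. Your low plateau could be a full lattice of loosely oriented heads, which would make the fitted stoichiometry wrong.

Sum the segments at each concentration in real space, without picking for decoration. Average axially, scale to the wall, and compare at matching defocus and protofilament number. Integrate everything in a wide band outside the wall to get M, then plot (M − M_bare)/(M_saturated − M_bare), using saturated wild type as the reference. If the mutant approaches one while its line stays weak, it binds fully but with disorder.

This score is not well validated and can miss extremely mobile heads, so check its repeatability on your controls. Take the reported Kd and stoichiometry from a co-sedimentation titration in identical buffer and nucleotide, subtracting what pellets without microtubules. That also gives you the free motor concentration, against which you can try a hyperbola first.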